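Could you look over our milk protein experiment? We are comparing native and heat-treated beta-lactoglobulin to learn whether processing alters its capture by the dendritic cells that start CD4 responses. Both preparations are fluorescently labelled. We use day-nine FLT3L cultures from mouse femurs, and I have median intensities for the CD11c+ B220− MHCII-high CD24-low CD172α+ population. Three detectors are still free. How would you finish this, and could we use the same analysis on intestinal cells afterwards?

Use those detectors for CD115, CX3CR1 and CD83, and compare your proteins in CD115− CX3CR1− cells. These are the functional cDC2s. Your present population may be half double-positive DC-lineage precursors, which accumulate much more soluble protein but are poor at starting T cell responses. A heating effect on your median could belong mainly to them.

Offer each preparation for an hour at 37°C and at 4°C, then keep the cells cold throughout staining, as CD115 is unstable. Apply your current gates and set the new cutoffs with fluorescence-minus-one samples. Separate the double negatives into mature CD83+ and immature CD83− groups. For both groups and the precursors, report frequency and fluorescence above the cold control, allowing for each protein's degree of labelling. Sort on these same gates for T cell assays.

Include labelled ovalbumin as a benchmark, since your proteins may distribute differently. It should give only a moderate cDC2 signal.

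Please do not carry this exclusion into intestine untested. No equivalent of these precursors has been established in tissues.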